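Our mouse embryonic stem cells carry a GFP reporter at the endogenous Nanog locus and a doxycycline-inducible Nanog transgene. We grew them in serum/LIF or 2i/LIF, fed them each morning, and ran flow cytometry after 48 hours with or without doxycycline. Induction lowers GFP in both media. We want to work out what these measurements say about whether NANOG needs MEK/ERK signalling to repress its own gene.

A 48-hour GFP reading reflects signalling across both days, and 2i silences ERK only early in each. With CHIR99021 present, phosphorylated ERK (pERK) returns from about 8 hours after feeding despite 1 µM PD0325901, even without doxycycline.

Daily feeding therefore leaves roughly two-thirds of the assay open to ERK activity. Dependent and independent mechanisms both predict repression in 2i.

To separate them, you need continuous suppression, which means removing CHIR. Adapt cells for two passages to serum/LIF with 1 µM PD alone, alongside no inhibitor, 3 µM CHIR, and both.

Each medium shifts baseline Nanog, so each needs its own uninduced control. Confirm transgene induction, then calculate repression = 1 − (induced/uninduced) from background-subtracted medians in at least three biological replicates.

Dependence now predicts something distinctive: repression vanishes with PD alone but persists in 2i. Expect that pattern, although residual ERK's role in 2i remains an inference.

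Laboratories report mixed results, so verify the premise by blotting pERK and total ERK 1, 4, 8, 12, 16, and 24 hours after each feed.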